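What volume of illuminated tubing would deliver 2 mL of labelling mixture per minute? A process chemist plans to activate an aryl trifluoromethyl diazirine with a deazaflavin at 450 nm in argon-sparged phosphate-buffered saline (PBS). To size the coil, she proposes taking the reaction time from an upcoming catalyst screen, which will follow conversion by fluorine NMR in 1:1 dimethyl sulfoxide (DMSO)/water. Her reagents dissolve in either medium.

Measure the reaction time in PBS before calculating any volume. The reason follows from what the spectra record.

Let R(t) be the diazirine integral divided by an internal standard's integral after exposure t. Conversion is X(t) = 1 − R(t)/R(dark). If T is the time needed to reach the target conversion, a flow rate Q requires a volume V = QT. Borrowing the screening time therefore multiplies the correct volume by T(screen)/T(PBS).

That factor equals one only if the solvent makes no difference. For one deazaflavin with such a diazirine, completion takes about five minutes in PBS and over fifteen in 1:1 DMSO/water, making the factor roughly three or more. The likely, though unproven, reason is that oxidising DMSO hastens the catalyst's decomposition. Should hers behave alike, she would build over 30 mL of coil where about 10 mL would serve.

She should run 1, 2, 5 and 15 minute exposures in argon-sparged PBS with 2% carryover DMSO, using the intended tubing and lamp, and size the coil from that curve.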